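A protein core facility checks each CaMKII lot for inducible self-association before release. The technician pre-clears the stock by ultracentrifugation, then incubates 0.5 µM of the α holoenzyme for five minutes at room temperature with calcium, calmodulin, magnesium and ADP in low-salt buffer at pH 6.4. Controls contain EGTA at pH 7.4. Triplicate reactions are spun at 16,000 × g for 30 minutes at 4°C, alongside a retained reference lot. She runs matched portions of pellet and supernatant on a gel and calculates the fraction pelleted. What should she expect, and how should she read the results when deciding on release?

A sound lot should move substantially into the pellet with calcium, calmodulin and ADP at pH 6.4, while remaining mostly soluble in EGTA at pH 7.4. Single holoenzymes are too small to sediment appreciably at 16,000 × g, so pelleting indicates larger assemblies. The exact fraction depends on conditions and is best judged against the reference lot.

Several possible losses are of little concern. Pre-clearing removes existing aggregates that would otherwise inflate the pellet, and any holoenzyme lost with them does not enter the calculated fraction. Clusters are unlikely to dissolve during the spin, since the activating ingredients remain present. Association may continue during those thirty minutes, but the reference experiences the same delay. Calmodulin also runs well clear of the kinase band.

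There is, however, another route into the pellet. Low salt at pH 6.4 places the α subunit near its isoelectric point, where marginally folded protein could precipitate, or stick to the tube and be recovered with the pellet, without any activation. Such protein might survive pre-clearing and remain soluble at pH 7.4. Because the control changes both calcium and pH, a damaged lot could then show an apparently ideal induction. Matching the reference would not exclude this, since the gel cannot distinguish regulated clusters from acid precipitate. This is probably uncommon, but it is the kind of defect a release test should catch.

The technician should add triplicate EGTA reactions at pH 6.4 for both lots, otherwise identical to the induced reactions, and take the calcium-dependent increase at that pH as the measure of self-association. A lot merits release when this increase matches the reference within normal assay variation and both EGTA conditions stay mostly soluble. Weak induction or heavy pelleting without calcium warrants holding the lot, while the same failure in the reference points first to the run or its reagents.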